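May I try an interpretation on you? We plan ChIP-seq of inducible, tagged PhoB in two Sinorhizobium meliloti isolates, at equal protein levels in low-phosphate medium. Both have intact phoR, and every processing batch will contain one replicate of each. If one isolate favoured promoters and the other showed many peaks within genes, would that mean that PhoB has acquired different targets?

Batch variation in crosslinking would be most people's objection, but your paired processing guards against it.

What remains uncontrolled is the balance between a protein's modified and unmodified forms. Tilting that balance can strengthen one class of sites while weakening another, with no change in the targets themselves.

Your isolates might phosphorylate PhoB unequally, making a signalling difference look like rewiring. Streptococcal CovR can show just such opposite shifts, and its phosphorylation can vary about fivefold between strains. Whether PhoB does so needs testing, especially as results conflict between labs.

Matched abundance would leave your claim unproven. Run both isolates at two doses about fourfold apart, measuring phosphorylation in cold, unboiled extracts by Phos-tag. Treat sites passing identical thresholds in each isolate at either dose as shared, and compare per-site enrichment within promoter and non-promoter classes instead of counting peaks. Then profile a kinase-deficient mutant of the more phosphorylated isolate. If it takes on the other's pattern, phosphorylation is the likelier explanation.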